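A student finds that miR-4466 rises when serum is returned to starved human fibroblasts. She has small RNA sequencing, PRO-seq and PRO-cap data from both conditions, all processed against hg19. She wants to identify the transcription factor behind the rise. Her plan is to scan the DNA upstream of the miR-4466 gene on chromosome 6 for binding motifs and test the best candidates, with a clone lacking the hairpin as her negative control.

**Question 1. What must she establish before choosing a promoter to scan?**

She must establish which locus supplies the mature RNA. Older assemblies omit most ribosomal DNA (rDNA), so its products can be assigned to chance matches elsewhere. A sequence of length L has about 2G/4^L chance matches in G bases, or roughly 0.09 for 18 nucleotides in humans. Like miR-1275, miR-4466 is annotated on chromosome 6 but also matches transcribed rDNA. She could be scanning a promoter unrelated to the rise.

**Question 2. How should she compare possible sources?**

She should search a telomere-to-telomere assembly with the mature sequence, since the hairpin's flanks may belong to the wrong locus. Next, she should realign raw reads with multimappers retained and rDNA filters off, quantifying against one complete rDNA unit of about 45 kilobases, the annotated locus and housekeeping controls. That unit pools many copies, which inflates its apparent signal.

She should then look for strand-specific PRO-cap starts and PRO-seq 3′ ends matching the RNA, distinguishing loci by reads that extend beyond the shared sequence. Because this match lies in the 5′ external transcribed spacer, ribosomal precursor transcription will swamp run-on signal. There she needs NET-seq prepared with α-amanitin and rRNA depletion. She should seek reproducible peaks about 50 nucleotides wide with predicted hairpins, and confirm their boundaries in another cell type.

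**Question 3. Would an rDNA peak justify abandoning chromosome 6?**

No, because transcription does not prove mature RNA production. Results differ between laboratories, so she must measure mature miR-4466 in sequence-confirmed deletion clones and parental cells, with and without serum. Her blank should be a synthetic RNA pool lacking the target, since the clone may not be negative. The surviving fraction estimates mature output from other sources divided by total mature output, which repeat counts cannot predict. If the RNA disappears, her scan is justified. If the rise persists, she must consider other sources.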